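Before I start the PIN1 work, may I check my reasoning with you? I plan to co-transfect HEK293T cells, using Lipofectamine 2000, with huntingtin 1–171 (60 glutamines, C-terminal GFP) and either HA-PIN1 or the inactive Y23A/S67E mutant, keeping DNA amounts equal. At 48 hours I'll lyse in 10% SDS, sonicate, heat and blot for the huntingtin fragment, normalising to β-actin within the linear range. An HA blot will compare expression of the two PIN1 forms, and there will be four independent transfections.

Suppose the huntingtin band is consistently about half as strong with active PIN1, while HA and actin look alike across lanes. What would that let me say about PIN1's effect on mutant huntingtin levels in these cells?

Let's ask what differs between our lanes besides PIN1 function. Both carry GFP, but that wouldn't cancel if only active PIN1 acted on the tag. However, PIN1 recognises accessible phosphorylated Ser/Thr-Pro motifs, and GFP is a tightly folded, stable barrel. It would need to be an efficient substrate to halve the fusion, which is unlikely.

Next, actin corrects for loading but not plasmid delivery. We would need a consistent twofold delivery difference, and matching HA signals across four co-transfections argue against that, as well as against general suppression of plasmid expression.

Finally, does extraction cancel? Mature polyglutamine aggregates can survive hot SDS and miss our band. Active PIN1 would have to divert an extra half of the otherwise soluble fragment into them. That is a large shift for this moderately aggregating construct at 48 hours, and should show up as conspicuously more GFP inclusions. We can look before lysis, and use a filter trap if we want to claim total levels.

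So we can say that active PIN1 roughly halves the SDS-soluble mutant huntingtin fragment relative to the inactive mutant, most likely through a real fall in abundance. We haven't yet established faster degradation, direct action or selectivity for expanded huntingtin.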